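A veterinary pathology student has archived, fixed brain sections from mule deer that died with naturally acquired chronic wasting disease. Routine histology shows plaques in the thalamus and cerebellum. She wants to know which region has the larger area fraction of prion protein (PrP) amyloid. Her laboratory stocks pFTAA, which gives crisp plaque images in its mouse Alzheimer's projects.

**1. The usual approach is to stain with pFTAA and measure everything bright. What is its flaw?**

It assumes the dye binds every amyloid. In human Gerstmann–Sträussler–Scheinker disease, pFTAA labels A117V neocortical plaques, yet can miss F198S cerebellar cores and illuminate their surroundings, probably amyloid-β (Aβ). That evidence is limited and predicts neither success nor failure in deer, so she needs a pilot.

**2. How should she run it?**

In both regions, she should stain consecutive sections with pFTAA, thioflavin S, and deer-reactive antibodies against mid-region PrP and Aβ. She should include known pFTAA-positive tissue and spare the dye sections formic acid retrieval. After locating thioflavin-positive, PrP-positive cores, she scores centres and edges separately, checking Aβ in every animal. The dye passes only if it reproduces those cores.

**3. What if the control glows but the cores do not?**

They still count as amyloid. She should outline them with thioflavin S, use both immunostains to exclude any Aβ rims, and compute 100 × confirmed core area / sampled tissue area. Measuring PrP immunostaining alone would add diffuse, nonamyloid material.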